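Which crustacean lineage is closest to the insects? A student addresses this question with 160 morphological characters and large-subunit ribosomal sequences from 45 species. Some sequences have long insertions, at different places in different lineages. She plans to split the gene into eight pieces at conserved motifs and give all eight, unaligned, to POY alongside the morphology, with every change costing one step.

**1. Why might her tree understate molecular disagreement?**

Alignment and tree are optimized together, so nucleotides can be shuffled into agreement with morphology despite the equal costs. Unrelated species with similarly long fragments may also be drawn together.

**2. How should she prepare the data?**

She should align to secondary-structure models, confirm stems by compensatory substitutions, and lock the reliable regions with the prealigned option, treating gaps as a fifth state. Only ambiguous regions stay unaligned, each in its own fragment, with variable stem tips and their loops kept together. Insertions in different helices go into different fragments because they are not homologous. Each helix gained or lost supplies one presence character, and bases of novel helices lacking counterparts are excluded. Morphology then joins at weight one.

**3. How should she judge the outcome?**

She should compare constrained and unconstrained combined searches with separate analyses of fixed sites, all molecules and morphology, watching for strong molecular clades that vanish as alignments shift. Length cannot decide, since freedom lowers cost. These checks matter because improved accuracy has not been demonstrated.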